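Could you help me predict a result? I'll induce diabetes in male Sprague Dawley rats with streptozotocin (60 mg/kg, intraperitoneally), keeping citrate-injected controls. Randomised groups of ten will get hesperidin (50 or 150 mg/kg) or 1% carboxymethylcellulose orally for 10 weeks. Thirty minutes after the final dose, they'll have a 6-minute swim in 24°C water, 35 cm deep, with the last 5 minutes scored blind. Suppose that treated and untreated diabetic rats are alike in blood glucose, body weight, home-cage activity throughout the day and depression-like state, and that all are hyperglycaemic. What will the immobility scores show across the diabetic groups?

I start with what one of these rats experiences. After ten weeks of diabetes it is thin, thirsty and well used to being dosed. It receives its last dose, waits half an hour, and is lowered into water too deep to stand in comfortably. It struggles hard during the unscored first minute, then increasingly floats. Its score reflects how it copes with that stress, but also its ability to keep moving.

Could hesperidin stimulate or sedate it enough to change that? I would need a motor effect large enough to shift floating by perhaps tens of seconds, as a rough estimate, while leaving home-cage activity unchanged. Since activity matches throughout the day, including the period after dosing, that seems unlikely. Oral hesperidin is also absorbed slowly, largely after gut bacteria remove its sugars, so I would not expect a sudden surge at thirty minutes. The rat is mainly experiencing the same exposure it has had for weeks.

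I also wonder about cooling and fatigue. A wasted rat loses heat quickly in 24°C water and may tire early, which could increase floating compared with the citrate controls. To separate the diabetic groups, though, hesperidin would have to change endurance or heat loss appreciably within six minutes. With body weight, glucose and activity alike, I have little reason to expect that. Each group enters the water in much the same condition and meets the same handling and cold.

I therefore expect similar immobility in the vehicle, 50 mg/kg and 150 mg/kg diabetic groups, with ordinary scatter and no dose trend. All three will probably float more than the nondiabetic controls, but the lack of a difference among them would correctly reflect their shared depression-like state.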